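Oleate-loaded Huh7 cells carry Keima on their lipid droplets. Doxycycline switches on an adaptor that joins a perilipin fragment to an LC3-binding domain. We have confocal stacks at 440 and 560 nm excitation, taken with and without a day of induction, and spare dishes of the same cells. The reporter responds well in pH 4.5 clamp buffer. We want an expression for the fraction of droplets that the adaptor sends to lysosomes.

A droplet scores positive after two events: it enters a lysosome, and that lysosome is acidic enough to shift Keima. With a pKa near 6.5, the acidic form makes up 1/(1 + 10^(pH − 6.5)) of the reporter, or 99% at pH 4.5 and half at pH 6.5. Heavy lipid delivery can weaken acidification, so induced cells may have the most missed droplets. The clamp cannot reveal this, because it imposes the acidity in question.

Let f be the fraction of droplets inside lysosomes. If enclosed droplets score positive with probability s, and free ones with probability b, the positive fraction is

p = sf + b(1 − f), so f = (p − b)/(s − b).

Reporting p as delivery assumes s = 1 and b = 0. Measure them instead.

1. Use an expression-matched adaptor unable to bind LC3 as the baseline, since the perilipin fragment can increase storage.
2. Segment on the summed channels, subtract background, and calculate R = I560/I440. Fix one cutoff at the 99th percentile in neutralized cells, and plot the full distributions.
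3. Most importantly, image tagged LAMP1 and a neutral lipid stain in separate channels, and score enclosure in three dimensions. Do not require LysoTracker, which also depends on acidity.
4. Obtain s, b and p separately for every condition, and solve for f. As s nears b, the denominator vanishes, so use the enclosure counts directly.
5. Estimate the pH around enclosed droplets from clamps spanning pH 4.5–7.5.
6. Test for exocytosis by measuring surface LAMP1 without permeabilization, and triglyceride in cells and serum-free medium after about six hours. TRPML1 or SYT7 knockout should abolish induced secretion. With export, f understates cumulative delivery.

The evidence comes mainly from synthetic tethers and uncalibrated dyes, and the undercount's size is unknown. If your s is high throughout, simple thresholding suffices.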